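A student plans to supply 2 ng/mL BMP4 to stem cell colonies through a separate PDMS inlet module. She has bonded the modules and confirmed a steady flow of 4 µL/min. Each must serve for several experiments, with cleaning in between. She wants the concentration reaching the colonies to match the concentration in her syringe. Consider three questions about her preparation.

**Would MPC polymer applied from ethanol prevent losses to the walls?**
She cannot assume so. Such walls can take up protein much as plain PDMS does.

**What should she do instead?**
In a fume hood, she should briefly fill the module with 0.5 wt% Lipidure-CM5206 in ethanol/chloroform (1:9 v/v), empty it and dry it thoroughly. Chloroform expands the PDMS, which probably captures the polymer on shrinking.

**Will the protection last?**
It survives several ethanol washes and heat sterilisations. The evidence is slim and albumin-based, however, so she should measure emerging BMP4 before and after cleaning.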